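A speck of fibrin wedged in a rat's brain vessel an hour after injection may be nowhere to be found the next day. How it is removed is unsettled, but anyone who waits to count such clots could conclude that none arrived. An experiment can easily outlast the thing that it was meant to measure.

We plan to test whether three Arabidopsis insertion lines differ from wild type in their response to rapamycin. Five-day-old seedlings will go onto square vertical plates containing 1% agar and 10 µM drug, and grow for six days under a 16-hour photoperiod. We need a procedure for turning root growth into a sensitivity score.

This assay also applies a treatment once and then runs for days. The slowing of the root, like the blockage of the vessel, may occupy only the beginning. Wild-type inhibition at this dose on solid medium can end within one or two days, with precipitation a plausible but unproven explanation. Total length then blends inhibited and recovered growth, shrinking real differences between lines. Brain sections require new animals for each time, but we can follow the same roots throughout.

1. Use recently poured plates, stored in darkness, with 0.1% DMSO in all and a solvent control for every line.
2. Mark each root tip at transfer and at the same hour daily.
3. Scan at the end and measure each daily segment. Avoid cumulative lengths, which blur recovery.
4. For each line and day, divide the mean treated segment by the mean control segment, and plot this ratio.
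5. Score all lines over one window before the ratio returns towards 1, probably days one and two, and show the full curves alongside.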